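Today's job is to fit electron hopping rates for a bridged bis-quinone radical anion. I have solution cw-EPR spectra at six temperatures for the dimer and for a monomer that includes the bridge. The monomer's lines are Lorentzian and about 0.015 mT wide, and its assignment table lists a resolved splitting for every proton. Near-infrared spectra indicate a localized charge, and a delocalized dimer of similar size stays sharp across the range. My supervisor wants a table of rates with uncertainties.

Hopping averages hyperfine couplings whether or not the spectrum resolves them. That causes trouble when proton splittings are buried in the monomer's width, because part of the supposedly fixed broadening then narrows in the dimer. I would need ENDOR to recover those couplings before fitting rates.

Here, however, every proton already has a measured splitting, and the remaining lines are narrow and Lorentzian. There is no significant hidden structure for exchange to average. ENDOR is unnecessary, and I can use the monomer's fitted widths directly.

I will fit the monomer's couplings and width at each of the six temperatures. I will then give both sites those parameters, with each proton coupling only while the electron is on its side, and vary only k against the dimer spectrum. For uncertainties, I will find the rates on either side that increase the root-mean-square deviation by 5%.

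The near-infrared data support a hopping description, and the reference dimer shows no tumbling problem, so all six temperatures can go into the table.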